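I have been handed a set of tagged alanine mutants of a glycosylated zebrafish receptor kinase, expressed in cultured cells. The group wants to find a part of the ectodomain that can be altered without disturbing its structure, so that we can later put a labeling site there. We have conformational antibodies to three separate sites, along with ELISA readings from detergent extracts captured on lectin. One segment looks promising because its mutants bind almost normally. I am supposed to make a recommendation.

What I actually know is that these mutants bind antibodies once extracted and captured. We need them to fold in a membrane. The number that look misfolded can change greatly with presentation, perhaps by as much as tenfold in a sensitive segment. That size rests on thin evidence, so I cannot use it to adjust our count. I have to run the panel by flow cytometry on fixed, permeabilized cells, above all on the mutants that look fine.

I will begin with wild-type titrations of extract and antibodies, because working outside the linear range could conceal a partial defect. On the cytometer I want more than fivefold signal over background. For both assays I will compute 100 × (mutant − mock)/(wild type − mock), and shelve anything whose tag reads under roughly 40%. My flag for possible global misfolding will be the same throughout: every conformational antibody, across all three sites, reads under 50%. If time forces me to choose among mutants, conserved and buried positions stay in.

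Then I will sort the mutants into those that keep binding in both formats, those that lose it in both, and those that depend on format, and map the groups onto the ectodomain. I need replicates so that I do not mistake noise around 50% for disagreement. Where the difference holds, I will measure surface delivery or signaling. A signaling defect would tell me that the residue matters, without proving a folding defect. I should not treat the cytometer as the final authority either.

If we also want epitope assignments, I will take unflagged mutants below 25% for one antibody and above 75% for its noncompeting controls, then check any structure for indirect, supporting residues.

For today, I will write that the segment retains binding in lectin-captured extracts and that my recommendation awaits the cell staining.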